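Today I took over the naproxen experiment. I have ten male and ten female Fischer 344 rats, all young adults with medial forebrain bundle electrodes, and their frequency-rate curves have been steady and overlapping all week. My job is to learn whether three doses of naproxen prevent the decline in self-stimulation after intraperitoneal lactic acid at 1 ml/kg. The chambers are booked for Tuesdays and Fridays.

I must first titrate acid upward within each sex, seeking equal, partial drops in maximal rate. Overlapping curves notwithstanding, I expect to land near 1.8% for females and 5.4% for males. Sharing the lower strength could make naproxen look better in males. The higher one is off limits for females, whose responding might collapse and remain depressed a fortnight later.

That risk rests on little data, and results elsewhere conflict, so my pilot must verify the concentrations. Friday tests will proceed only for rats back at their original baselines, and each sex gets its own analysis.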